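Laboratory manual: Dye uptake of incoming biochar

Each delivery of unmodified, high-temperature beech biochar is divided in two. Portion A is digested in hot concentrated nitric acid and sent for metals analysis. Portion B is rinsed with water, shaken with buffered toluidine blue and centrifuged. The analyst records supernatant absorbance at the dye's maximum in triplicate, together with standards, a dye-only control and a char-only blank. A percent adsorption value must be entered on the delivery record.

The standard calculation treats lost absorbance as lost dye, which fails if the dye remaining in solution changes its spectrum. That can happen with char oxidized in nitric acid, whose soluble fragments apparently bind dye and displace its band in a way no char-only blank corrects. Here the acid touches only portion A. The dye meets unmodified portion B, so the standard calculation stands.

1. Deduct the char-only blank from each test absorbance, so that background from the buffer and stray fines is not counted as dye.
2. Use that day's standards to find the residual concentration, Cf. Keep within their linear range, because extrapolation gives unreliable concentrations.
3. Find C0 from the dye-only control, since it has been through the same shaking and spinning as the samples.
4. Compute 100 × (C0 − Cf)/C0 for all three replicates, and enter the mean and spread so that real differences between deliveries can be told from noise.
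5. Note the char dose, dye concentration, pH and shaking time, because deliveries are comparable only under matching conditions.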